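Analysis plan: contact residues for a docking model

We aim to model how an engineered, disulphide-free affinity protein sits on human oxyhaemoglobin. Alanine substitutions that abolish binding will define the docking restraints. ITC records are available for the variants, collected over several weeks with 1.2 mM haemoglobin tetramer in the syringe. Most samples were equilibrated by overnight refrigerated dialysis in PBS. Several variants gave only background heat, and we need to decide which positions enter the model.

No flat trace will define a restraint if its millimolar haemoglobin stood overnight without reductant. Such handling can abolish binding despite refrigeration, probably by oxidation, making harmless substitutions look like lost contacts.

We will remeasure those variants using fresh proteins dialysed with 1 mM β-mercaptoethanol, subtracting haemoglobin-into-dialysate heats. Because this safeguard rests on limited evidence, the parent protein will be tested against original and protected haemoglobin.

A position will qualify only if its variant stays negative, including by pull-down, against a protected batch that binds the parent.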